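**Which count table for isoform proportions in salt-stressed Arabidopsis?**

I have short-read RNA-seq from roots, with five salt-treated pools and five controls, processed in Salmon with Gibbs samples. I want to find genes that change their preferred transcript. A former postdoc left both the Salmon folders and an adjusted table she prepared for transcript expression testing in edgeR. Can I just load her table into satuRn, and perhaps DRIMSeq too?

**Best answer**

Go back to the Salmon folders. Her table may hold counts divided by quantification overdispersion, which compensates for reads shared among isoforms. That benefits edgeR, limma and gene-level DEXSeq, but it puts more false positives among satuRn's best hits. Feed satuRn raw estimated counts. DRIMSeq overcalls either way.

With five pools per condition, though, satuRn will probably report very little. You should get much more power, with false discoveries controlled, this way:

1. In edgeR 4.6+ with limma 3.64+, import using catchSalmon.
2. Calculate `catch$counts / catch$annotation$Overdispersion`.
3. Make a DGEList including gene identifiers, and only then run filterByExpr and normLibSizes.
4. Fit glmQLFit, and call diffSplice (not diffSpliceDGE) with those identifiers and the salt coefficient.
5. Use topSplice with t-tests for transcripts, and Simes or F-tests for genes.

This guidance comes from the developers' mouse-based simulations, and other groups' results vary. Test it on your roots by plotting biological coefficient of variation against abundance for both inputs. Division should pull the ambiguous transcripts back onto the curve.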